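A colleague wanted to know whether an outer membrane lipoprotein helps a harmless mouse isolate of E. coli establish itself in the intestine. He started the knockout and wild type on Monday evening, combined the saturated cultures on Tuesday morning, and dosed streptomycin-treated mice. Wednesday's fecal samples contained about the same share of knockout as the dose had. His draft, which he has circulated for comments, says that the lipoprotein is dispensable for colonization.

Most people would start with saturated cultures too, but they cannot support "dispensable." Stationary phase can temporarily hide an envelope mutant's abnormality, shrinking a deficit of tens of fold to almost nothing. How often this happens is unknown, so he should test it. He needs two groups with matched viable doses, one receiving both strains stationary and the other both exponential. He should compare log[(knockout/wild type recovered) / (knockout/wild type dosed)] between groups, plating each dose separately. Meanwhile, the draft should state that only stationary-phase inocula were tested.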